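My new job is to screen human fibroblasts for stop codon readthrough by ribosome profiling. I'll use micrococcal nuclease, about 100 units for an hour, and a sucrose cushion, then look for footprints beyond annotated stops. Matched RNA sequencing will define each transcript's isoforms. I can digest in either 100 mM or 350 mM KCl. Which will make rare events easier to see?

Most people would worry about alternative splicing posing as readthrough, but the matched RNA sequencing lets me exclude those transcripts.

The less obvious issue is that one option greatly increases a background ingredient while an enzyme is working. At that abundance, a minor side effect can change the rate of the whole process. I remember that sorbitol, added around isolated lymph vessels just to set osmolarity, slows their contractions by itself, possibly by being metabolised.

For me the additive is KCl and the process is digestion. I'm tempted to think that 350 mM would strip off everything except translating ribosomes. But if it slows the nuclease, which is plausible though unproven, it could leave more background exactly where I'm looking. I might bury real events or report false ones.

The fact to hold on to is that 3′UTR footprints can survive salt well and digestion poorly. Their share can be higher at 350 mM than at 100 mM, and heavier digestion reduces it. Salt is therefore one of my digestion settings, and I'll start at 100 mM. Because other labs' results are mixed, I'll first titrate the nuclease on split lysate at both concentrations, checking gradients and 3′UTR shares. I'll then reject candidates whose reads fade gradually and run on past the next in-frame stop.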